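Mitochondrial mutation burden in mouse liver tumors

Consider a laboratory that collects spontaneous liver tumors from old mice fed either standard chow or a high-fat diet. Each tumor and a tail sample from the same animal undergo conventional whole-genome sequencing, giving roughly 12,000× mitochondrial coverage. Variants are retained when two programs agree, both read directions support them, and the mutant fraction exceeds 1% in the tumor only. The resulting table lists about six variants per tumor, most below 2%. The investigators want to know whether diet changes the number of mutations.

The table should not be compared between diets until its cutoff has been tested. A crowd of calls just above 1% may mean that the counts are inflated, possibly severalfold. Deep coverage reduces sampling noise but leaves systematic error intact. Both programs see the same faulty reads, errors can occur in both directions, and an error at 1.2% in the tumor and 0.8% in the tail will pass as somatic.

Use 5% as the working cutoff, and lower it only as the following procedure allows.

1. Assemble a reference set of calls made by both programs, above 5% in the tumor and below 1% in the tail, with at least two supporting reads per strand. Mask error-prone sites in mouse coordinates, since human exclusion lists do not transfer.

2. Pool these calls and plot their substitutions by strand and trinucleotide context, treating the control region separately. Expect mainly heavy-strand C>T and light-strand T>C.

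3. Repeat the plot for calls at 1–2%, 2–3% and 3–5%. This comparison is the decisive step. Fading strand bias and a growing share of transversions, particularly T>G, point to artifacts. A screen for oxidative C>A alone would overlook them.

4. Estimate each bin's minimum artifact share as (p − r)/(1 − r), where p and r are the suspect substitution's proportions in the bin and the reference set. This assumes that real mutations have one spectrum at all mutant fractions.

5. Lower the cutoff only if every added bin resembles the reference set. Check the burden and recurrent sites against independent mouse data where available, and then compare diets.

Report abnormal bins as unresolved, without extrapolating from them. Some of their calls may be real, which independent error-corrected libraries can establish. The 5% default rests on limited human tumor evidence, so the laboratory's own plots should settle the choice.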